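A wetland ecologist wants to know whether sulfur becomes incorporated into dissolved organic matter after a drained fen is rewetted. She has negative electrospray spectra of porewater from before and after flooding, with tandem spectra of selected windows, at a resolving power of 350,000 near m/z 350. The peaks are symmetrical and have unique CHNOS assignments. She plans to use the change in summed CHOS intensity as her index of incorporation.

1. What could distort her index?

Ions containing P, Cl or F can merge with CHOS peaks within about 1 mDa and be counted as sulfur compounds.

2. How should she check?

Before subformula filtering erases the evidence, she should match measured precursor-minus-product masses against losses including those elements, starting at ±0.2 mDa. Contradictory matches recurring above decoy levels call for reassignment with those elements and confirmation at higher resolution.

3. Can matches correct the total?

No, they do not measure the hidden signal. She should test whether her trend survives excluding flagged peaks, and treat unfragmented peaks as unchecked.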